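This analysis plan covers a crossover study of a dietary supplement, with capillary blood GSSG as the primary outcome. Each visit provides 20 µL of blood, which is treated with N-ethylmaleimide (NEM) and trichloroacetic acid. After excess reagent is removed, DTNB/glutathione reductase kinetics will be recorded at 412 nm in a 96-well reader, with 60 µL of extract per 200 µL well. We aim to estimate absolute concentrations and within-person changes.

All supernatants, standards and blanks will be extracted three times with five volumes of 1-octanol. Each round will consist of two minutes of shaking in tubes, 30 seconds at 10,000 × g and removal of the upper phase. The aqueous phase will be neutralized and plated without evaporation.

Extract occupies 30% of each well, so solvent carryover matters as much as in a cuvette. Conventional dichloromethane extraction would approximately halve the rate, probably by inhibiting the reductase, and chloroform or ethyl acetate would be worse. Sparingly soluble octanol retains around 95%. Neither the paired design nor matched calibration would replace the lost signal needed to detect small changes.

Concentration will equal the blank-subtracted slope divided by the slope of that plate's calibration line, multiplied by the dilution factor. Supplement and placebo periods will then be compared within participants.

Before study samples are run, we will verify linearity, precision and uniform temperature in the plate format. We will also compare processed standards with buffer standards, aiming for a lowest standard at least three times as fast as the blank.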